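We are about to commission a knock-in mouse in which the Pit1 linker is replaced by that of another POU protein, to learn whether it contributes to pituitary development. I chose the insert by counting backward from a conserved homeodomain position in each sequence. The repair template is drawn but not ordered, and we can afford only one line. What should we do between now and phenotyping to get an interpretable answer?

Redraw the template so that the insert stops before the donor's entire basic cluster and Pit1 resumes with all of its own. Counting backward assumes that these clusters, at the homeodomain's start, are equally long. A longer donor cluster would leave an extra charged residue beside a DNA-binding element, and you could spend a year attributing its effects to the linker.

Find the upstream domain's last structurally shared residue in models, and begin the insert after it. Next, outline each protein's arginine and lysine stretch, even where it crosses the domain annotation. Align beginning with beginning and end with end, opening a gap within the shorter stretch. Cut ahead of both, accepting a longer or shorter protein. Proofread both translated junctions. Equal, clearly bounded clusters may require no revision.

Should one position remain doubtful, compare constructs containing and lacking it against normal Pit1 in a cell reporter assay at equal expression. If they differ, commission the one that leaves Pit1's cluster unextended. This pilot matters because the supporting evidence concerns just one other POU pair in cultured cells.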